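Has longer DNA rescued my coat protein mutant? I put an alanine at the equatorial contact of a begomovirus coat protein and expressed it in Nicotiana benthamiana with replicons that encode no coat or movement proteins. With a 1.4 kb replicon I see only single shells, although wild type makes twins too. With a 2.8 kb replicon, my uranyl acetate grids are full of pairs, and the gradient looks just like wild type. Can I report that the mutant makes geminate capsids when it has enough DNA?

Best answer: Look at where the lobes meet before you claim that. Full-length DNA can yield "doubles", two distinct shells lying together, even when the protein cannot make the geminate interface. Shared DNA is the likely link, though that is inferred. Your gradient supports encapsidation, but similar protein-to-DNA ratios put doubles and geminates in the same band.

A real geminate has a straight line across its entire width at the join. A double has two rounded edges and no such line. Learn the difference on wild type expressed with your 2.8 kb replicon and purified identically, then have someone hide the sample names. Count geminates (G), doubles (D) and singles (I), listing uncertain cases apart. Give both G/(G + D + I) and G/(G + D). If you find no geminates among n particles, the 95% upper limit is roughly 3/n.

Geminates at the control frequency would support rescue. Only doubles and singles, beside a control with geminates, would mean the interface is still defective, as your 1.4 kb result suggests. For now, write "paired particles".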